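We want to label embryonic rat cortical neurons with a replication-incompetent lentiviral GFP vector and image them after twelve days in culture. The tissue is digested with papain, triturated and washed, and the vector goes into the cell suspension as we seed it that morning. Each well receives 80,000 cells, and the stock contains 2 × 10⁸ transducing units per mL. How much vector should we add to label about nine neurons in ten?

A neuron turns green only after a particle reaches it, enters and expresses its cargo. In established cultures, a hyaluronan-rich matrix appears to obstruct the first step, which is why adding hyaluronidase with the vector can help there. Your cells meet the vector at seeding, freshly dissociated and washed, before they have built that matrix. Their age at imaging has no bearing on entry, so use vector alone and calculate the dose as usual.

1. Define the multiplicity of infection, m, as transducing units added per cell. Titres are usually measured on a cell line, so let k be the relative efficiency in your neurons. The mean number of successful events per neuron is km.
2. Treat these events as independent. The Poisson probability of receiving none is exp(−km), making the labelled fraction f = 1 − exp(−km).
3. Rearrange to obtain m = −ln(1 − f)/k. For f = 0.9 and a provisional k of 1, m is about 2.3.
4. Convert this to volume. Each well needs 80,000 × 2.3 = 184,000 units. At 200,000 units per µL, that is 0.92 µL, or 9.2 µL of a fresh tenfold dilution.
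5. Because k is unknown, seed sister wells at multiplicities of 2.3, 5 and 10, plus a control without vector. Leave out Polybrene, which can harm neurons.
6. After seven days, fix these pilot wells and count the fraction of NeuN-positive cells expressing GFP. Counting every nucleus would include glia. Check survival against the control too.
7. Estimate k = −ln(1 − f)/m from a well that is not saturated, and recalculate the dose. Neurons vary in susceptibility, so confirm the prediction by counting.

Use the lowest dose that reaches your target while leaving the cultures healthy.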